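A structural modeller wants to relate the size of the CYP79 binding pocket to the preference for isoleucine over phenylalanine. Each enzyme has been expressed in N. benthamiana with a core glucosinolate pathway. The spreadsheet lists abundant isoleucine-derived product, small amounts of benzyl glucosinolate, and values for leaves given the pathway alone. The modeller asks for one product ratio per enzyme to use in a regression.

The ratio is most sensitive to its small denominator, so begin with how benzyl glucosinolate arises.

Without an added CYP79, the pathway makes a mean amount B, presumably from host oximes. With a candidate present, the measured mean M contains the enzyme's contribution E and whatever fraction s of host production survives:

M = E + sB.

Ordinary blank subtraction therefore returns

M − B = E − (1 − s)B.

This equals E only when s = 1. An active CYP79 can drive s towards zero, making the estimate too low by as much as B. Replication sharpens M and B but reveals nothing about s.

Provided the candidate does not raise host production, s lies between 0 and 1. Before sampling error, it follows that

max(0, M − B) ≤ E ≤ M.

Let P be the abundant product, whose background is negligible. The ratio lies between P/M and P/(M − B), with no upper limit when M is at or below B. Suppose P = 60, M = 1.5 and B = 1 nmol/g. The ratio could be anywhere from 40 to 120, and subtraction would report only the most selective extreme.

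To test whether s can fall, express an active CYP79 that does not use phenylalanine, with identical downstream genes and strain doses. A benzyl value below B shows that additivity fails. It does not supply the candidate's s, because suppression has little evidence behind it and may be smaller with weak enzymes.

Give the modeller the intervals, unsubtracted values, both controls and detection limits, and check whether the trend holds across the intervals. A significant excess over B supports phenylalanine use. Equality remains unresolved and calls for a microsomal oxime assay with phenylalanine alone.

Finally, P and E both depend on downstream conversion. Obtain ratios with both the aliphatic and aromatic core pathways before ranking enzymes, and keep chain elongation genes in a separate treatment. The ratios describe performance in this host only.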